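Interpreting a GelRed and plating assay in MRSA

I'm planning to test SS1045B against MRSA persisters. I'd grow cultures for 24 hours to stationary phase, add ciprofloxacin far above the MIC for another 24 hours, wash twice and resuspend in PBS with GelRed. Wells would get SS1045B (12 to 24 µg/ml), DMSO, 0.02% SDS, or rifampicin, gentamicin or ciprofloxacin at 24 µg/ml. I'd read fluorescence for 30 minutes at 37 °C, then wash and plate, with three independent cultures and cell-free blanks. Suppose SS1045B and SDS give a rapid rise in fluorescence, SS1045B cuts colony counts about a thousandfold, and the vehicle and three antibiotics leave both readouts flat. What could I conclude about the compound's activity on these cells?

The first question is whether ciprofloxacin leaves cells so damaged, or so unusual, that their response is an artefact. Stationary-phase S. aureus is largely antibiotic tolerant, so much of the population is likely to survive, with little selection for a rare fragile subset. Ciprofloxacin also targets topoisomerases and does not directly disrupt membranes. To explain the result, prior damage would have to destabilise about 99.9% of the culturable cells, yet vehicle-treated cells exclude dye and retain their counts, as do those given three antibiotics. Hidden sensitisation is possible, but nothing here suggests it dominates.

The next question is whether compound carried onto the plates could mimic killing. A wash leaving roughly 1 to 5% of the liquid reduces 24 µg/ml to about 0.2 to 1.2 µg/ml, and serial dilution and diffusion into agar lower it by orders of magnitude more. Cell-bound compound could continue acting, so the exact time of death is uncertain, but dye entry independently shows damage during exposure. Cell-free blanks address fluorescence from the compound itself.

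Finally, the two readouts have different ranges. Fluorescence would be near its ceiling whether 90% or 99.9% of cells were permeable, so the depth of killing must come from plating. Thirty minutes is also brief for conventional antibiotics, making their flat results weak evidence of tolerance alone. However, these cells have already survived ciprofloxacin far above the MIC for 48 times as long, which supplies that evidence.

The supported conclusion is that SS1045B, at 12 to 24 µg/ml, rapidly permeabilises antibiotic-tolerant MRSA persisters prepared this way and reduces their viable count by about three logs, under conditions where the comparator antibiotics do neither. Membrane disruption is the likeliest cause of death, although the assay does not establish the molecular target or selectivity over mammalian membranes.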